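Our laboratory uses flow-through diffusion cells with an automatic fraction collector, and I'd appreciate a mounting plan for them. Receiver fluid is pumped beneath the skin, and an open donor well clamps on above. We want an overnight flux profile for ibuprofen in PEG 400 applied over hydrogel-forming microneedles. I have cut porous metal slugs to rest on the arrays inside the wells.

Use the donor clamp to secure a stiff, open grid over each array. Pumping the receiver changes nothing above the skin: a resting slug can still let needles escape before tissue water swells them, and PEG 400 cannot hydrate them, so whole runs may come back blank.

Fit a roughly 0.5 mm spacer around the inserted array to allow expansion. Bridge it with the grid, tighten the well on top, and fill last. That gap is only a starting guess for your cells, so check in a trial assembly that the needles swell and stay seated.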